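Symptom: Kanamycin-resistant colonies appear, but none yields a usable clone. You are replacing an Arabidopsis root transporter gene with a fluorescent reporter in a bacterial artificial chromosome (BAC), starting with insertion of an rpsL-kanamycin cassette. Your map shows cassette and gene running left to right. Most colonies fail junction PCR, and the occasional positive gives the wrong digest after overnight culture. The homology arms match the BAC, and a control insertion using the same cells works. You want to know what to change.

Most people would make fresh competent cells and pick more colonies. That helps when recombination is inefficient, but no amount of picking will recover a product that E. coli cannot maintain. With the controls working, flip the cassette before repeating this design.

Orientation can govern an intermediate's stability even though the cassette carries its own promoter and never reaches the final construct. The human transthyretin locus needs it facing against the gene, because facing with the gene gives no stable intermediate. The mechanism is unknown and the evidence is limited to that locus, so treat reversal here as a test. At your next untested locus, make both versions from the outset.

1. Order new primers, written 5′ to 3′, taking the cassette's promoter end as its beginning. The forward primer is the 50 sense-strand bases preceding the start codon, followed by the reverse complement of the cassette's last 24 bases. The reverse primer is the reverse complement of the 50 bases following the stop codon, followed by the cassette's first 24 bases.
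2. Recombine the new product and screen both junctions by PCR in 96-well plates. Change the pairings, because the kanamycin end now meets the upstream flank and the promoter end meets the downstream flank.
3. Digest DNA from the positives and examine it on a pulsed-field gel for deletions or rearrangements.
4. Electroporate confirmed DNA into a fresh streptomycin-resistant host, selecting for the backbone marker and kanamycin. This separates it from any unmodified BAC in the original cell.
5. Regrow the clone, and continue only if the digest holds and the cells are sensitive to streptomycin.
6. Reintroduce the recombineering functions and select on streptomycin for exchange with the reporter, which must point the same way as the transporter gene.
7. Clear residual intermediate by another retransformation, repeat the digest, and sequence through the reporter and its junctions.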